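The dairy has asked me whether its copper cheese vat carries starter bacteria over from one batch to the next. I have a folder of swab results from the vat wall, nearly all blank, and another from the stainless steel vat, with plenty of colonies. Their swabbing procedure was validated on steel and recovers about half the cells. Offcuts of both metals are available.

The natural first move is to double the counts for swab losses and call the copper nearly clean. But that factor belongs to steel. Copper probably leaves injured cells that die during rubbing and vortexing yet recover when pressed onto gel. Contact plates can give 100–1,000 times more colonies on copper while nearly matching swabs on steel. My blanks could hide hundreds of recoverable cells.

Since I want to detect survivors, I need contact plates. I'll put starter on both offcuts and sample separate, equal areas by each method, matching waiting time, medium and incubation. I'll plate all the swab liquid.

For each metal, I'll take G = mean log10(contact count) − mean log10(swab count). Then G(copper) − G(steel) tells me how much of the gap is specific to copper. Any remaining swab blanks make that a lower bound, and the two sets of counts stay separate.

The evidence covers only a few laboratory strains and short, wet exposures. Starter in milk residue may behave differently, so I'll trust only the gap I measure here.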